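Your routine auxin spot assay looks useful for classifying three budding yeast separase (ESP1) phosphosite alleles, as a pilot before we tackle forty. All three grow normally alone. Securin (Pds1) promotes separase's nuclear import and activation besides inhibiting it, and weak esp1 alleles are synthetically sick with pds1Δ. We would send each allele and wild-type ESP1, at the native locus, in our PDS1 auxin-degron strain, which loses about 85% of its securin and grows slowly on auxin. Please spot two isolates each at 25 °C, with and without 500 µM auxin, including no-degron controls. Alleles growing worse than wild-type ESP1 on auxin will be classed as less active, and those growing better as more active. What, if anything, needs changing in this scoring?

The practical design is well covered. Native-locus alleles avoid copy-number variation, two isolates should expose stray mutations, and the no-degron controls will reveal any sensitivity to auxin itself. Because the degron strain grows slowly but survives, there should also be room to see changes in both directions.

The scoring depends on what happens to separase once most of its securin is gone. Some will fail to reach the nucleus or become fully active. A weak allele would deepen that shortage and grow worse, as the synthetic sickness with pds1Δ suggests. However, the separase that does arrive in an active state now has only about 15% of the usual securin to restrain it. An allele that is more active, or escapes another restraint, could then cleave cohesin or drive spindle elongation too early. The resulting chromosome missegregation would also give a poor spot.

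Nothing stated excludes this second route. Normal growth without depletion does not, since a full supply of securin could mask either defect. Nor does the sickness of known weak alleles imply that every sick allele is weak. Even if the degron strain grows slowly mainly for lack of separase activity, a modest increase might rescue it while a larger or mistimed increase harms it. Conversely, if premature activity contributes to the slow growth, a slightly weak allele could grow better. Phosphosite changes could plausibly act in either direction, so the proposed rule risks putting opposite alleles in the same class, and repeating that error across forty.

An extra copy of wild-type ESP1 should help separate these cases. It should rescue an allele that supplies too little activity, whereas sickness from excessive or premature activity should persist or worsen. In the wild-type ESP1 degron strain, it would also show whether more separase helps or hurts, which is needed to interpret better growth.

I would keep the spotting conditions, but score the alleles as enhancing, suppressing or not affecting the securin-depletion defect. Before assigning activity, retest those that differ, alongside wild type, with one extra ESP1 copy or an empty vector. Rescue of an enhancer would support reduced function, while failure to rescue would make it a candidate for increased activity, with dominant interference still possible.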